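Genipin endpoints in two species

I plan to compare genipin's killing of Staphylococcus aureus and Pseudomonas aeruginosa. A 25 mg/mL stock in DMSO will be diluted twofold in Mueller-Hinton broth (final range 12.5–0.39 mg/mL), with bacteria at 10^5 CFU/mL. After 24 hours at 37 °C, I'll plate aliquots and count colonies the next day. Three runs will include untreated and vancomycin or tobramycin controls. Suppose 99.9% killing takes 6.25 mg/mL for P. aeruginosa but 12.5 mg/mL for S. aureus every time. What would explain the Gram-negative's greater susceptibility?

Before comparing the two envelopes, work out what else is in those wells. Reaching 12.5 mg/mL from a 25 mg/mL stock in DMSO means that half the culture is DMSO. At 6.25 mg/mL it is a quarter. Your genipin series is therefore also a solvent series, running from 50% down to about 1.6%, with the broth diluted correspondingly.

Those amounts are large enough to account for the result. DMSO commonly inhibits bacterial growth at roughly 10 to 20%, and a day at 25 to 50% can kill. Using the same stock for both species does not cancel the error, because their solvent tolerance differs. P. aeruginosa is generally more sensitive to DMSO than S. aureus, which copes well with low water activity. That predicts the order you describe, and the gap is only one dilution step. Untreated and antibiotic controls cannot reveal this, and a solvent effect would repeat in every run.

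You could propose that genipin crosslinks amines in the Gram-negative envelope more damagingly, or that thick peptidoglycan protects S. aureus. Genipin may indeed contribute, but these data cannot separate its effect from the solvent's.

The likeliest explanation is that P. aeruginosa succumbs at about 25% DMSO while S. aureus needs nearer 50%, so I would not report greater susceptibility to genipin. Run a DMSO-only series at every matching concentration for each species, with the same plating and 99.9% endpoint. Then make a much more concentrated stock and hold final DMSO constant at about 1 to 2%, or dissolve genipin directly in broth as far as solubility permits. Even a 200 mg/mL stock, if achievable, gives only 4 mg/mL at 2% DMSO. If that does not kill, report the bactericidal endpoint as above the highest concentration you could validly test.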